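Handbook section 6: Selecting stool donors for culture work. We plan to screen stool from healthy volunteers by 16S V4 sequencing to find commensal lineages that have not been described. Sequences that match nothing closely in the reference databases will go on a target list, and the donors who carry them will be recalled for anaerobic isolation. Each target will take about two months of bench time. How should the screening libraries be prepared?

A chimera of two known organisms can pass for a new lineage, so settle the PCR before screening.

1. **Shortlist AccuPrime and KAPA HiFi.** Fidelity ratings are no guarantee against chimeras. On a simple V4 mock at 30 cycles, Q5 and Phusion can halve AccuPrime's base errors while making about eight times its chimeras. That order may not carry over to stool, although KAPA gives the fewest detected chimeras of these four there.
2. **Amplify a known mock with the candidates and our current enzyme.** Use the usual cycle number and five fewer, because chimeras increase with cycling. Record yield and denoised error rate.
3. **Score reads against all possible chimeras of the references with mothur's seq.error.** Count those our caller overlooks, since UCHIME can miss up to half.
4. **Find the fewest cycles that give enough product.** Expect some stool samples to give too few reads at 20.
5. **Fix one protocol for all donors.** Adopt a candidate if it clearly lowers chimeras with similar yield and acceptable errors. Otherwise, keep our enzyme and shorten its program as far as yield permits.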